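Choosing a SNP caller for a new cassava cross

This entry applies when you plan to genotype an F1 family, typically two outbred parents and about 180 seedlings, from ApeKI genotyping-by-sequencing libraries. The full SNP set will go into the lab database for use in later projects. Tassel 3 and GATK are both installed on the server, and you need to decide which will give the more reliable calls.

Most people would set a strict genotype quality (GQ) cutoff and compare accuracy at well-segregating markers. The callers look similar there. Yet in cassava, Tassel 3 at GQ ≥99 can give about 30 times more spurious SNPs than GATK 3.4 at GQ ≥20. The excess lies at apparently monomorphic sites, which that comparison leaves out.

1. Run both callers on the same reads, so that differences reflect the pipelines.
2. Remove unrelated samples, repeats and sites fixed for the non-reference allele. Unrelated plants break the family's ratios, repeats attract misplaced reads, and fixed sites differ only from the reference.
3. Filter by GQ, then keep sites called in at least about 80% of plants, because sparse calls give poor frequency estimates.
4. Calculate each site's minor allele frequency (MAF) and observed heterozygosity (Ho, heterozygotes divided by called plants). Apply no MAF cutoff, since it would hide the sites that matter most.
5. Count errors separately by class, because each implied cross forbids different calls.
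   - For Ho <0.2 (AA×AA), count calls carrying the minor allele.
   - For Ho 0.2–0.8 with MAF ≤0.37 (AA×Aa), count minor-allele homozygotes.
   - For Ho 0.2–0.8 with MAF >0.37 (Aa×Aa), count homozygous parents.
   - For Ho >0.8 (AA×aa), count homozygous progeny.
6. Try several GQ cutoffs and compare where the callers make equal numbers of calls in the two middle classes, because their GQ scales differ. These counts have not been checked against independent genotypes, and they miss mistakes that obey Mendelian rules.
7. Decide first on the number of SNPs with Ho <0.2, where the gap can be largest. If one caller gives several times more, use the other or discard those sites. If both give many, discard those sites. If both give few relative to segregating SNPs, choose on the other three classes.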